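Proton NMR of fecal extracts is meant to give metabolite concentrations from peak areas. I read that a broad hump, probably from leftover macromolecules, can lie under perfectly sharp peaks. Integration counts it too, so weak peaks are inflated most, and groups can seem to differ when only their humps do.

Flow cytometry has a similar trouble with the fluorescent inhibitor trans-Ned 19. It can show up in the green reporter channel even with the ultraviolet laser off, pushing negative cells over the threshold. Both methods total everything in a window and give it one name.

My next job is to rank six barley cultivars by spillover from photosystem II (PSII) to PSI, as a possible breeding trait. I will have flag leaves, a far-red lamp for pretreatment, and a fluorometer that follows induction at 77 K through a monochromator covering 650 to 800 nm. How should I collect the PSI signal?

I too will be naming a window after one of its occupants, and any broad signal underneath will matter most where mine is weak. PSI is my peak and direct PSII emission is my hump. Since PSII fluorescence is highly variable, it will pass for spillover, and a cultivar could top my list merely by having brighter PSII.

I can't filter PSII out of a leaf or prepare matched negative cells, so I need its spectral shape. In frozen leaves it behaves as a slowly declining tail that survives after the PSI band has fallen. Fv/Fm therefore bottoms out near 750 nm, and going further red brings more contamination.

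For each cultivar, I'll start by recording the Fm spectrum and R = Fv/Fm at 690 nm and from 730 to 780 nm in 10 nm steps, on fresh, matched discs. The minimum becomes my PSI channel. I'll write the PSII share as γ = (a + bλ)/Fm and fit R = γR690 + (1 − γ)RI for a, b and the pure PSI ratio RI. Then I'll rank on (R/R690 − γ)/(1 − γ).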